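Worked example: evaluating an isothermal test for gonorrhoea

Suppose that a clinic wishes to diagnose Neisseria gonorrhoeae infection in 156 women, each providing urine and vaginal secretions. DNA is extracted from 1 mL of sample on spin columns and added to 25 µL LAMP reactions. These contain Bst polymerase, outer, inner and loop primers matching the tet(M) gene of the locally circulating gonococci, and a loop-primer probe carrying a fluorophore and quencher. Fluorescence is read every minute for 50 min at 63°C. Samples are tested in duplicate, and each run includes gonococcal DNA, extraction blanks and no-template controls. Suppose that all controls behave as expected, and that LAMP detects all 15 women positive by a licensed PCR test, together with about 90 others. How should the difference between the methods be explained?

The obvious reading is that LAMP is more sensitive, finding every PCR-positive infection and many that PCR missed. The clean blanks argue against contamination, and the probe makes nonspecific amplification less likely, so the extra signals probably represent real target DNA.

The numbers should give us pause, however. LAMP would put the prevalence at 105 of 156, or 67%, against about 10% by PCR. A licensed test would have to be missing six infections in every seven, although such tests typically detect well over 90%.

What matters is which organisms carry the target. The tet(M) gene confers tetracycline resistance and travels between species on mobile elements. It is common in streptococci, enterococci, Gardnerella, Ureaplasma and Mycoplasma hominis, which often inhabit the genital tract and also reach urine. Its sequence is well conserved, so primers and a probe matching the gonococcal copy are likely to recognize these copies too. None of the controls would reveal this, because none contains genital flora without gonococci. Even detecting all 15 true cases is weak reassurance when about two thirds of the other women also test positive.

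Taking PCR as the reference, specificity is about 51 of 141, or 36%, and only 15 of 105 positive results, or 14%, indicate gonorrhoea. The assay would also miss any gonococcal strain lacking tet(M).

The difference is therefore best explained by tet(M) in other bacteria, and the 90 additional women should not be diagnosed or treated on this result. The assay should be redesigned around a gonococcus-specific sequence, such as the porA pseudogene or suitable opa regions, and validated against genital flora and commensal Neisseria. Retesting the discordant extracts with that target should leave nearly all of them negative.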